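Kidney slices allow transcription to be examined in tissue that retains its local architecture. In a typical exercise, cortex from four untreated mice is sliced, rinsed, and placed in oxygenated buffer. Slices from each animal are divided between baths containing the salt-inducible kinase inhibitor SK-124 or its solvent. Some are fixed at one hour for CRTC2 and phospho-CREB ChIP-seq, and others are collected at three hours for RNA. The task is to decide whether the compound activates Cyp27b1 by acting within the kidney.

Begin by asking what the compound could have reached. When an inhibitor of this pathway is given to a whole animal, it may increase parathyroid hormone (PTH) in the blood, and the kidney then responds to drug and hormone together. The evidence for this differs among compounds and laboratories, so anyone dosing animals should check with timed blood samples and a second, chemically distinct inhibitor. In this exercise, the tissue first meets the drug after removal from the body. The bath contains no parathyroid gland, so a secondary PTH surge cannot occur, and a standard paired analysis is appropriate.

First, confirm that the slices remained viable in both baths, for example by measuring ATP content. Deteriorating tissue can make an active compound look ineffective.

Second, count reads over a fixed set of Cyp27b1 enhancers and scale each library for sequencing depth. Verify that each antibody enriches known binding sites over input.

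Third, divide the normalized density in treated slices by that in solvent slices from the same mouse. Do this for each factor at each enhancer. Keep the raw counts beside the ratios, since a nearly empty control interval can make a modest gain look enormous.

Fourth, measure the transcript by quantitative PCR. Subtract the Ct of a stable reference gene from the Cyp27b1 Ct to obtain ΔCt, subtract the solvent ΔCt from the treated ΔCt to obtain ΔΔCt, and calculate relative expression as 2^(−ΔΔCt).

Fifth, average the log ratios and give their uncertainty, treating each mouse as one replicate. Several slices from one kidney are not independent animals.

If CRTC2 occupancy and the transcript both rise, conclude that SK-124 activates the gene through an action within kidney tissue. An unchanged phospho-CREB signal does not weaken this conclusion, because releasing CRTC2 does not require additional CREB phosphorylation.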